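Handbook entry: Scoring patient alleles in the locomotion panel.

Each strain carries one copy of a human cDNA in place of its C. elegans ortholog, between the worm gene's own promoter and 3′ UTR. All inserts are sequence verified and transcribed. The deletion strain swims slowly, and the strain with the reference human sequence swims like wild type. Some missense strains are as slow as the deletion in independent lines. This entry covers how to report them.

1. Look at the reference strain first. A transcribed human cDNA in native flanks can mimic a null despite encoding a capable protein. A failing reference would justify trying GFP::T2A, the unc-54 3′ UTR and a retained selection cassette together.

2. Keep the present constructs, because our reference rescues and so shows that this layout works.

3. Assay variants beside reference, wild type and deletion on the same day, using replicate plates to gauge variation.

4. Report reproducibly slow variants as loss of function in this assay, since only their coding change distinguishes them from the reference.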